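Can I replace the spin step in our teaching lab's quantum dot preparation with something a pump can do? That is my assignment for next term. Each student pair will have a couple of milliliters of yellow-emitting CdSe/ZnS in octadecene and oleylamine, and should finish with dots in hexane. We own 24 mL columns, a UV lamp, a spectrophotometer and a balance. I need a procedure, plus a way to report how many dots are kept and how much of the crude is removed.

What I need above all is for the dots to stay in the column during washing. My instinct is to crash them out with ethanol, as we do before spinning, but falling out of solution isn't the same as sticking. The evidence on ethanol is only visual: its agglomerates don't adhere to flat slides, and it leaves less oil on loose beads. It might or might not work in a packed bed.

Methanol loading onto silanized nonporous glass does hold the dots. The oil remains a separate phase and perhaps carries them onto the beads by wetting, though the bed and frits may trap some material too. This is known for a single recipe with 19% oleylamine, so I must check ours.

I'll buy octadecyl-silanized beads of 70–110 μm, since crude won't wet untreated glass under methanol. I'll shake some with methanol and a little crude, hoping to see coated beads instead of stray droplets or flocs. A small column will be the real test.

For the class columns, I'll find the volume that washes out 99.5% of a dye pulse, VE. Students will condition with methanol and load 2 mL of crude with methanol at 10 mL/min. They will wash with 2 VE of methanol, then 0.5 VE of ethanol, which takes out more oil and ligand per milliliter. Finally they will elute with hexane and collect what glows.

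They will compare first-exciton absorbance, corrected for dilution and multiplied by volume, in feed, waste and product. Dried waste mass over crude mass gives removal. I expect around 80% for both recovery and removal, from a ten-minute cycle equivalent to one precipitation and redispersion.

If dots leak during loading, I'll check wetting and try less crude. If they leak in ethanol, I'll try a briefer wash. If the small column holds our dots, the class will load with methanol, and if I can't get it to, we will keep the centrifuge.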